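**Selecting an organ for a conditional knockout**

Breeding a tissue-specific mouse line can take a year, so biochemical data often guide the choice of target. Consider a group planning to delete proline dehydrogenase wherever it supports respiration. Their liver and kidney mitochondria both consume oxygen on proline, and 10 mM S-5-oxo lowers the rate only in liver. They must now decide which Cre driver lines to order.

Ordering only the liver driver would discard kidney on a probable false negative. Mouse kidney mitochondria can respire through proline dehydrogenase while remaining almost indifferent to a dose of S-5-oxo that inhibits liver. Tetrahydro-2-furoic acid (THFA) is effective in both organs and is the sounder basis for selection.

Each candidate tissue should be supplied with 5 mM proline and 2 mM ADP, without additional fuels, and exposed to 2, 5 and 10 mM THFA. Proline stays constant because substrate and inhibitor compete. Enzyme inhibition is then confirmed in alamethicin-treated mitochondria, using matched inhibitor doses and the color formed with 2-aminobenzaldehyde at 440 nm. Finally, proline-supported membrane potential should tolerate rotenone and atpenin A5 but not myxothiazol.

Any organ that responds to THFA and passes these checks remains a knockout candidate. Brain and heart contain little activity, so their signals will be small. The reason for kidney's resistance is unknown and the evidence derives from a single laboratory, which makes a side-by-side check worthwhile before breeding begins.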